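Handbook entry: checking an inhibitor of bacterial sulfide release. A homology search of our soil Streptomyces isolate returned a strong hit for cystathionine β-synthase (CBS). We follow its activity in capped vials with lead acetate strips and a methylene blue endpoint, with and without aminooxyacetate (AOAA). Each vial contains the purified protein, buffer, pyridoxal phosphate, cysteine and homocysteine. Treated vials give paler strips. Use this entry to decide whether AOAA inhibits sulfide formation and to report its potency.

A hasty potency estimate from strip color could be wrong because dark strips saturate. The direction, however, can be read as usual.

In living cells, apparent CBS homologs are often the cysteine synthases CysK or CysM, which consume sulfide using O-acetylserine. AOAA can then raise H₂S, probably by blocking consumption while another enzyme keeps producing. These vials hold one purified protein and no O-acetylserine, so that sink is absent.

1. Run enzyme-free blanks, because any background sulfide must be subtracted.
2. Choose a time when product still accumulates linearly, so that the endpoint represents a rate.
3. Titrate AOAA around 50 μM with fixed preincubation time and pyridoxal phosphate concentration, because the inhibitor reacts with this cofactor.
4. Quantify with methylene blue, using standards with and without AOAA to reveal assay interference.
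5. Calculate percent inhibition as 100 × (1 − treated rate / untreated rate), since the signal here reflects production alone.
6. Report the concentration that halves the rate, along with the assay conditions, because potency in whole cells may differ.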